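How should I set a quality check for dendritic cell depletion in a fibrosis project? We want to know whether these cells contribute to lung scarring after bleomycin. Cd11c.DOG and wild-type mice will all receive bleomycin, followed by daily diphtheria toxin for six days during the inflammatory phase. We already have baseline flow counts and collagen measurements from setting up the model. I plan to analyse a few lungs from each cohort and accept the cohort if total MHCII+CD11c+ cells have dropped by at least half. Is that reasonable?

That rule could label a successfully depleted cohort a failure. With repeated dosing in inflamed lung, CD64+ inflammatory DCs can outnumber their counterparts in controls by enough to make up for all the missing conventional DCs. A CD11b+ gate has the same weakness because it includes the expanding cells. Base acceptance on resolved subsets instead.

1. Add XCR1, CD11b, Mgl2, CD64 and CD26 to your stain, along with markers for macrophages and plasmacytoid DCs.
2. Exclude macrophages with combinations such as MerTK, CD64 and Siglec-F. Putting CD64 in a dump channel would throw away inflammatory DCs too.
3. Gate XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then find Mgl2+ cells among the cDC2s. Draw boundaries on bleomycin-treated controls, because inflammatory DCs can carry a little Mgl2.
4. Graph cells per lung and proportions for every subset next to the totals. Compute depletion as 1 − (mean Cd11c.DOG count / mean wild-type count), with both groups given bleomycin and toxin. Apply your acceptance threshold to cDC1s and Mgl2+ cDC2s.
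5. Reconcile the numbers. The parent gate's change equals the sum of the changes in its non-overlapping subsets, unclassified cells included. Conventional losses balanced by inflammatory gains demonstrate masking.
6. Look for reductions in cDC1s, plasmacytoid DCs and alveolar macrophages. Their persistence suggests real failure, whereas interstitial macrophages may be untouched.

The offset is known from fungal airway allergy in one strain at one time point. It may differ after bleomycin, so run step 5 on a pilot cohort.

Describe the mice as having altered DC composition and fewer alveolar macrophages, either of which might affect scarring. Toxin alone causes neutrophilia in this strain, so use T cell IL-17 for any type 17 readout. To assign function, follow up with Mgl2-DTR, Bdca2-DTR or Batf3-deficient mice. Sample draining lymph nodes as well, since untargeted lung subsets can shrink simply because inflammation eases.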